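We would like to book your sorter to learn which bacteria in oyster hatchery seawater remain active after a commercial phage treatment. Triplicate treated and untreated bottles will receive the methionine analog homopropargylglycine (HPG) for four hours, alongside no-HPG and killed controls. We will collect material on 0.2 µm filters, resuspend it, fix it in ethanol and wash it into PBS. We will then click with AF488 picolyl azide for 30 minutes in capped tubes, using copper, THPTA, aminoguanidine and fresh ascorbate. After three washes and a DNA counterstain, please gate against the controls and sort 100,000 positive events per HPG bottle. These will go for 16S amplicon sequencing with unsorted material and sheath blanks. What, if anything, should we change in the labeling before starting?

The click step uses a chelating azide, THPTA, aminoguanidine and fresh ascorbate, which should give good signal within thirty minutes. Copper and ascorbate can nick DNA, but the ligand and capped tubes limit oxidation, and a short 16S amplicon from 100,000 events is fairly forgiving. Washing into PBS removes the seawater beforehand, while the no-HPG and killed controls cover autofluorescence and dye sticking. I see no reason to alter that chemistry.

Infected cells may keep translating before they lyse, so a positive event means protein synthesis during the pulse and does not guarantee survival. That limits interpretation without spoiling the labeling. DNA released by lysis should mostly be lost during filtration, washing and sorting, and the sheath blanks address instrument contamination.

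The remaining question is whether the things being sorted will carry enough label to clear the gate. Your targets are bacteria, collected on a filter and identified by 16S. A cell translating for four hours makes a great many proteins, each offering sites for the dye, so an ordinary reaction should make active cells easy to see. Free phages would be much dimmer, but they mostly pass through the filter and carry no 16S gene, so their brightness does not matter here.

Could the treatment itself upset labeling? Lysis and the added product may contribute some nutrients, but you are asking what remains active after that treatment as it is actually applied. Untreated water is the appropriate comparison, and nothing described points to enough methionine to swamp the HPG.

I would change nothing in the labeling and book the sort with the thirty-minute reaction. On the day, run the no-HPG and killed controls first to set the gate, as planned, and record the positive fraction for each bottle, since a fixed 100,000 events gives composition alone. I am fairly confident you will get clear positives and usable libraries, although very slow cells or taxa that take up HPG poorly may be missed.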